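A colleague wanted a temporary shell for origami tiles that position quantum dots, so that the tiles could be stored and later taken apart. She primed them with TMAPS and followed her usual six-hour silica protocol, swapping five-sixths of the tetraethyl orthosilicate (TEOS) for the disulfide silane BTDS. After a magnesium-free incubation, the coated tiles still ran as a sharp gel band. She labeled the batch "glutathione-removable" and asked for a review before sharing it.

A band like this appears whenever enough silica forms to hold the origami together, whichever precursor supplied it. Here the likely source is TEOS, since BTDS alone gives no protection within hours. TEOS seems to outpace the bulkier silane, so even a small share can leave a shell that glutathione cannot open. The label is therefore unsupported.

She should remake the batch with no TEOS. Moles of each silane equal tile concentration × volume × nucleobases per tile × molar excess. With tiles at 50 nM, she should use sixfold TMAPS, follow with undiluted BTDS at 125-fold, and rotate for four days, increasing dose and time if protection is weak.

Experience varies between laboratories and blends are little tested, so she should check both batches. Aliquots get three hours with or without fresh 10 mM glutathione, a wash, and at least three hours in magnesium-free Tris-acetate-EDTA. She should run them beside bare and TEOS-coated controls. A batch earns the label only if it survives unreduced and falls apart after reduction.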